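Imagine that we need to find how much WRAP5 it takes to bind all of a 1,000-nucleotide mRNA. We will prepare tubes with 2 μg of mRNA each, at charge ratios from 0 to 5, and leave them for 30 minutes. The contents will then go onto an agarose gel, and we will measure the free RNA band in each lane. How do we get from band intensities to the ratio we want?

Unbound mRNA migrates to its usual position, while complexed mRNA is held back. Within the stain's linear range, the free fraction is therefore the background-corrected band intensity divided by that of the peptide-free lane. The bound fraction is one minus this value.

Fresh particles at 2 μg per well damage HeLa cell membranes, which is a reason to lower the dose or consider stored particles for transfection. These samples only enter a gel, where there are no membranes to harm. Load them fresh, and report the lowest ratio at which the free band disappears.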